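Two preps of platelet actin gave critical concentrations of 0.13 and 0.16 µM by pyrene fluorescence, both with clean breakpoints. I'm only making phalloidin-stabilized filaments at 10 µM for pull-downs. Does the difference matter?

No, it doesn't matter. Both values are in the usual range for ATP-actin in KCl and magnesium, and a gap of 0.03 µM is within normal assay variation. At 10 µM you would have 9.87 versus 9.84 µM polymer, and phalloidin lowers the critical concentration so far that even that difference disappears. Use either prep.

For the pull-downs:

- Polymerize for about an hour at room temperature in buffer containing 50 mM KCl, 1 to 2 mM MgCl2, 1 mM EGTA and 0.2 mM ATP, then add equimolar phalloidin.
- Pipette with cut tips to limit shearing, and keep the filaments on ice for use within about a week.
- Preclear your binding partner and include a control without actin, so that aggregation or sticking to beads isn't mistaken for binding.
- If you collect filaments by sedimentation, 100,000 × g for 20 to 30 minutes is enough.

Leave out the phalloidin if you are looking for cofilin or its relatives, since it interferes with their binding. At 10 µM, your actin will stay polymerized without it.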